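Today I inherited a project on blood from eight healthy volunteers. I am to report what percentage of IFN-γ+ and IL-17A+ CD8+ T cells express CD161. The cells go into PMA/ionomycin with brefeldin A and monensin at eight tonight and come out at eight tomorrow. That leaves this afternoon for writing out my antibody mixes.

My habit would be to put CD161 in the surface mix, but overnight activation appears to pull it inside the cell, and I would undercount the positive producers. Only CD3 and CD8 will follow the viability dye. Once the cells are fixed and permeabilized with Foxp3 buffers and Fc-blocked, I'll add anti-CD161 clone DX12 alongside both cytokine antibodies for 30 minutes at 4°C. DX12 still binds under those conditions. My percentages will describe surface and intracellular CD161 together. Since full recovery is unproven, I'll compare against each volunteer's identically processed unstimulated cells.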